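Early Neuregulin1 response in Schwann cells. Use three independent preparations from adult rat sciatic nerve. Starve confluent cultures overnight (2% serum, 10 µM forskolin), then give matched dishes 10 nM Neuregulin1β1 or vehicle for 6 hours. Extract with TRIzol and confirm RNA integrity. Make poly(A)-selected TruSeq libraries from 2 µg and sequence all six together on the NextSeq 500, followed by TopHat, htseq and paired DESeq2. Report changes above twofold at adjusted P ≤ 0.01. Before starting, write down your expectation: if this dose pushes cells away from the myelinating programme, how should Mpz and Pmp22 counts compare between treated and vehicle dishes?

Mpz and Pmp22 counts should be lower in the treated dishes. Both encode major myelin proteins, and forskolin supports their expression by raising cAMP, so the vehicle dishes should provide a clear baseline from which they can fall.

Could library preparation, sequencing or counting create such a difference, or hide a real one? A bias would have to act differently on treated and vehicle samples. Effects of transcript length, GC content and mapping apply to the same gene in both arms and largely cancel in the ratio. Poly(A) selection can skew counts when samples are unequally degraded, but RNA integrity is confirmed, and 2 µg is ample for complex libraries. All six share one sequencing run and one pipeline, DESeq2 corrects for depth, and pairing removes baseline differences between preparations. These transcripts are also abundant enough for counting noise to be small. There is no plausible route here to a technical shift that follows treatment across three independent pairs.

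The size of the fall will depend on how quickly existing mRNA decays within six hours, so a real decrease could be smaller than the twofold reporting threshold. The expected direction holds: normalised Mpz and Pmp22 counts should be lower with Neuregulin1 in each matched pair, giving negative log2 fold changes that reflect real RNA levels.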